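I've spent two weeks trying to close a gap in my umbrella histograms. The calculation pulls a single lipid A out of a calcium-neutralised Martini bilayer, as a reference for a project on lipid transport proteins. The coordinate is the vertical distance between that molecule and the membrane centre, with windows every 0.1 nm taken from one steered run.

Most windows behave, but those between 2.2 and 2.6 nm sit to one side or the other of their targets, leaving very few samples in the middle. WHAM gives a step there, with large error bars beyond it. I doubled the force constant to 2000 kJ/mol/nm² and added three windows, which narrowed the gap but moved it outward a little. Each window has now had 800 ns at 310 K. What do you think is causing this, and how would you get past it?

Most likely, the gap is where the last tails leave the bilayer. At the same height, lipid A can be stretched and attached to a membrane bulge, or detached and curled up. Your coordinate can't distinguish these states, and they rarely interconvert, so stiffer springs narrow the gap without fixing the sampling. Seeding from one pull adds hysteresis. A second possibility is that calcium bridges are dragging neighbouring lipids along.

Your existing trajectories should tell these apart. For the troublesome windows, plot height against tail contacts with the bilayer, and against calcium ions shared with neighbours. Two populations in tail contacts point to detachment, while bridges persisting after the tails leave implicate calcium. Then seed a few windows from a fully detached molecule above a relaxed membrane. If they disagree with the originals after 100 to 200 ns, you've confirmed hysteresis.

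I'd add a smooth tail contact count as a second biased coordinate in PLUMED, covering roughly 2.0 to 3.0 nm, or further if the tails remain attached. Start with eight to ten contact targets, closer together near zero, seed from both directions, and use replica exchange if you can. Combine these with your good windows using MBAR or two-dimensional WHAM, then project onto height. If bridging dominates, bias the phosphate-calcium coordination instead. For a large bulge, a local cylindrical reference helps, though it means rerunning the windows. Trust the result when both starting directions agree.

If you only need the extraction free energy, or that attempt stalls, switch to alchemical decoupling in the bilayer and in water, which avoids the detachment barrier. Use soft-core potentials and about 30 lambda states, correct for positional restraints, and handle the lipid's net charge consistently in both legs. The water leg can then be reused when you calculate binding to your transport proteins.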